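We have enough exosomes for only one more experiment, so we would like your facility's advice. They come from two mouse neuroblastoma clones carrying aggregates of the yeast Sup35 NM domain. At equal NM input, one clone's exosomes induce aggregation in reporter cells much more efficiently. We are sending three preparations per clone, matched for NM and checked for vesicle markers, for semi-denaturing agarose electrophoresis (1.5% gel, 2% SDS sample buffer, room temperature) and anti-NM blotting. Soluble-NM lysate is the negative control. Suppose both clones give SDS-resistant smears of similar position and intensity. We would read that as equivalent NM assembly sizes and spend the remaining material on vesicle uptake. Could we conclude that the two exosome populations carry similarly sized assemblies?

If the two exosome populations carry similarly sized assemblies, you should see similar smears. Could they also look alike if the assemblies differ? Matching NM input makes unequal loading an unlikely explanation, three preparations per clone address preparation variability, and soluble lysate shows that unassembled NM does not produce the smear. The sample buffer should also dissolve the vesicles, so membranes should not determine migration.

That buffer does more than open vesicles, however. At room temperature, 2% SDS spares the amyloid core but disrupts many of the weaker contacts that bundle polymers together or attach them to other proteins. The gel therefore sizes the polymers that survive SDS, which may be only pieces of the original assemblies.

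Imagine that one clone packages short polymers individually, while the other packages the same polymers in clusters of ten. After SDS treatment, both could give smears of the same position and intensity. Yet at equal NM input, the first would supply ten times as many separate particles, which could plausibly explain stronger induction. Neither your vesicle markers nor your soluble control distinguishes this situation from equal sizes. Matching smears would thus support similar SDS-resistant polymer sizes, but you could not conclude that the assemblies inside the exosomes are similarly sized, and turning to uptake could mean abandoning the real explanation.

With material for only one experiment, I would replace the gel with velocity sedimentation. Open the six preparations with a mild non-ionic detergent, without SDS or sonication, run them on identical sucrose gradients, and dot-blot the fractions for NM. First establish lysis and detection conditions using cell lysate and expendable vesicles, since residual membrane would distort sedimentation and fractionation dilutes the signal. Different profiles would point to assembly state, while overlapping profiles would justify making uptake your next priority.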